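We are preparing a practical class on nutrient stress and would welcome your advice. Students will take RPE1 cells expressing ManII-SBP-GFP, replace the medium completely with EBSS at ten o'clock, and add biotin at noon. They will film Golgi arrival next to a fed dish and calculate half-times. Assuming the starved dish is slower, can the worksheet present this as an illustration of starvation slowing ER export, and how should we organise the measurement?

Yes, use the RUSH assay as planned. This reporter becomes a poor guide to overall export after about 24 hours in EBSS, when it remains late in RPE1 cells although SLF-released ss-DsRed and endogenous ERGIC-53 have returned to roughly fed rates. That could be due to slower biotin-triggered release or to a defect particular to ManII.

Your students will starve the cells for two hours. At that point, in these cells and this medium, all three cargoes slow down, including the one that needs no trigger. The reporter therefore gives the right impression, whichever explanation applies a day later, and the class needs no extra assays.

Have each pair record a baseline image, add 200 nM biotin, and film both dishes at 37 °C with identical settings. Stagger the medium changes if there will be a queue for the microscope. For each cell, they should plot Golgi fluorescence as a fraction of the total and read off the half-time. Present the later arrival as an illustration of ER export slowing during short starvation.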